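To learn whether evolved bacteria need a mutation to use a nutrient, researchers put the original gene back. But preparing the cells in broth containing that nutrient probably lets fresh compensating mutants flourish, so a necessary mutation appears optional.

Virologists face something similar when testing drugs that both block and silence viral insertions. Untreated cultures gradually lose insertions, probably because cells with active ones are outcompeted, and a late comparison hides the drug's benefit. In each case, intervening growth favours cells that escape a cost.

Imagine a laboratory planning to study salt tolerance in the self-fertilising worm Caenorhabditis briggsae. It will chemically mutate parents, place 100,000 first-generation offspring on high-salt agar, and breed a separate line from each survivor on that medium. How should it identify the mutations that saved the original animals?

Breeding those lines likewise rewards descendants with the cheapest means of survival. A founder might be saved jointly by two recessive, gene-disabling mutations, with one copy of each. Offspring inheriting two copies of the first might manage without the second, which tends to disappear if two copies are lethal. No new mutation is required for half the explanation to be lost. Limited evidence from a related worm makes this worth checking.

The laboratory should freeze each survivor's first offspring and sequence them beside the parental strain, before any crosses. It should retain heterozygous variants, those present in one copy, even if later generations breed true and restoring one gene abolishes tolerance. Rebuilding single-copy mutations separately and together should then show whether both were needed.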